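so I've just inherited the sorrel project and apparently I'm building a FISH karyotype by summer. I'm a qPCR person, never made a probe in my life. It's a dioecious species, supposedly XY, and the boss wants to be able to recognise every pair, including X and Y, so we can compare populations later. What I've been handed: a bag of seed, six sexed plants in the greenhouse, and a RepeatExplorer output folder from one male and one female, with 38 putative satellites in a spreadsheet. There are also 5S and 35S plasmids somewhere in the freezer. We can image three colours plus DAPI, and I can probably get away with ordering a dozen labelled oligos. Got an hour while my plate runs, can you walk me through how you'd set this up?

I'd aim for two three-colour cocktails, used successively on the same slide, combining satellites with your rDNAs. Oligos arrive ready labelled, so your main job is learning to make good spreads. Sow some seed today.

1. Confirm the species. Common sorrel, Rumex acetosa, has 14 chromosomes in females and 15 in males, with two different Ys, whereas sheep's sorrel has an XY system and several ploidy levels.
2. Collect 1 to 2 cm roots, pretreat in 2 mM 8-hydroxyquinoline for about four hours, and fix in fresh 3:1 ethanol:acetic acid. Your greenhouse plants supply roots of known sex.
3. Digest tips in about 2% cellulase and 1% pectolyase at 37°C, trying 30 to 60 minutes, then drop or squash. Only use slides with well-separated chromosomes free of cytoplasm.
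4. Pick eight satellites, roughly six abundant, distinct families and two strongly male-enriched ones. With one plant per sex, enrichment is provisional, so check it by qPCR on all six plants. Compare against published sorrel repeats too, especially the Y marker RAYSI.
5. Order 40 to 50 base oligos from conserved parts of each consensus, with 5′ dyes matching your filters, typically FAM, Cy3 and Cy5. Keep four orders for gaps and colour changes.
6. Verify the plasmids, label them with a nick translation kit, and run them first as your positive control.
7. Denature slides for about two minutes at 70°C in 70% formamide/2x SSC and dehydrate in cold ethanol. Hybridize overnight at 37°C, starting with 20 to 50 ng of each oligo in 30% formamide, 2x SSC and 10% dextran sulfate, then wash in 2x SSC at 37 to 42°C. For plasmid probes, use 50% formamide and heat-denature them first.
8. Combine the informative probes and score ten complete metaphases per plant, using arm ratios alongside signals.

Try a second population before settling the panel. Satellite bands vary between plants, so each pair ideally needs two identifying features.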